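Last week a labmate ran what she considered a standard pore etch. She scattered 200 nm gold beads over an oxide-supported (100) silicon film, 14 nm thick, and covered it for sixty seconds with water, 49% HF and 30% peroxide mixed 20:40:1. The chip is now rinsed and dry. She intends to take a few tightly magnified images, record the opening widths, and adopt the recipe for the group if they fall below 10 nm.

Her acceptance test could pass a chip full of slits. That mixture contains roughly 160 mM peroxide, enough for large beads to plow sideways for anything from nanometers to micrometers. The cuts still stay below 10 nm in width, so width alone reveals little. Presumably the buried oxide stops vertical progress while surplus oxidant feeds horizontal etching. The large excess of HF, which would favor straight pores in a thick wafer, is insufficient protection.

The main repair is to change 20:40:1 to 160:320:1 by volume, made fresh. HF remains near 19 M while peroxide falls to about 20 mM. Merely halving her original amount would not dependably give round holes.

Her bead size is right. Beads smaller than about 0.8 of the film thickness pass through and leave holes a tenth wider than themselves, and those between 0.8 and 1.1 sometimes remain embedded. Larger ones release in the corrected bath, leaving openings of 4–5 nm.

On a new chip, she should count the beads under dark-field illumination, cover any oxide exposed at the rear, and etch for about a minute with only 10–20 µL. Every HF precaution applies, since even a small area of skin contact can cause death.

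Imaging should begin with SEM frames several micrometers wide, where long cuts are obvious, and only then move closer. If slits persist, she should repeat at half the peroxide with HF held constant. Next, differential interference contrast microscopy should show a disk of undercut oxide, generally 200–300 nm across, beneath each round through-pore. Some surface tracks are normal, so the disk's circularity decides the matter. The number of disks gives the number of pores, and TEM supplies their diameters.

The evidence behind this concentration is narrow and qualitative. The group should keep the shape check in its protocol and retune whenever it dilutes the HF or changes doping or catalyst.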